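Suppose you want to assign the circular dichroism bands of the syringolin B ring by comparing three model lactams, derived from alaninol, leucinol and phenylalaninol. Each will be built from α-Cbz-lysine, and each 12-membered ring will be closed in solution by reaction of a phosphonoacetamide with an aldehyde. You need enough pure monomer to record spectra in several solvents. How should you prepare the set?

**1. What limits the direct route?**

Unmodified precursors cyclize in only about 20–60% yield. A 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen lifts this to around 80–90% across several alkyl and benzylic side chains. Methyl helps far less.

**2. Each precursor has two amides. Will either do as the site?**

No. In at least one phenylalaninol-derived precursor, Dmb on the amide next to the aldehyde prevents cyclization, and the aldehyde remains unreacted. Choosing that site risks losing a model compound after its entire chain has been assembled.

**3. What order of operations follows?**

First alkylate α-Cbz-lysine using 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol, overnight at 40 °C. Then phosphonoacetylate, couple the amino alcohol and oxidize with Dess-Martin periodinane. Cyclize by slow addition to Zn(OTf)₂, TMEDA and triethylamine in THF, ending near 5 mM. Before recording spectra, remove the Dmb and Cbz chromophores with 9:1 TFA/thioanisole (50 °C, 4 hours). For this set, make one batch of the ε-Dmb phosphonoacetyl acid and divide it among the three amino alcohols.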